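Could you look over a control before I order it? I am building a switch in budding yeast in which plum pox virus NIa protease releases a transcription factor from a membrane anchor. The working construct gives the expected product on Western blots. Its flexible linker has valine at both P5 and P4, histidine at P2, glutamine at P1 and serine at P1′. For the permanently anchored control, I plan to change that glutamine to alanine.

Order a second mutant with alanine at both P2 and P1, because your planned control may still be released. NIa favors valine at P4 and a small residue at P1′, and sometimes manages without glutamine. Your new alanine could act as P1′ for a cut after the histidine, with the P5 valine serving as P4.

Before ordering, list each mutant's residues from P8 to P3′. Move the cut up to two places in either direction, looking for valine at P4 paired with alanine, serine, glycine or threonine at P1′. Make sure the second substitution opens no further match.

Then tag both ends of the parent and both mutants, and express each with active and catalytically dead protease. Look for fragments with both antibodies, since one piece may barely accumulate. A strong full-length band is compatible with partial cutting, and a little free transcription factor could trip your switch.

Do not skip that blot. The shifted cut has not been mapped, and the remedy has narrow support with the turnip mosaic enzyme and remains unproven for yours.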